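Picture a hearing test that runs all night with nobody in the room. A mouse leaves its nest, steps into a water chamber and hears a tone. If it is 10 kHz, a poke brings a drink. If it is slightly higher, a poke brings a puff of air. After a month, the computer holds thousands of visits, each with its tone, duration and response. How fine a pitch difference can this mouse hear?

You might count every visit, but then a mouse just popping in appears to be refusing a safe tone. False alarms climb, d′ sinks, and your threshold comes out too high.

So graph how long safe visits last. If you see a separate burst of quick visits with scarcely any pokes, draw a line just beyond it, before calculating anything. Discard everything shorter, using that same line for both tones, poke or no poke. Then show your threshold before and after discarding, because sometimes a mouse leaves quickly precisely because it recognised the warning.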